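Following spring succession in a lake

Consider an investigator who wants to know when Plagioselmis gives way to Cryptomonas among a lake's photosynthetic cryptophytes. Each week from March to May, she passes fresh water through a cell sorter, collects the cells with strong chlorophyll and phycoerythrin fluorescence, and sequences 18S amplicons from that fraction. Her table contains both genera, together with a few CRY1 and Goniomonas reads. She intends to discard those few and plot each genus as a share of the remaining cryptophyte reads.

Whether a taxonomic filter is adequate depends on which cells supplied the DNA. An extract of whole lake water can include numerous aplastidic cryptophytes that seem to be classified with their photosynthetic relatives. Excluding CRY1 and Goniomonas does not remove them, and a photosynthetic curve must then be built from cells examined for plastids.

In this example, the sorter examined every cell for photosynthetic pigments before extraction. Unpigmented cells were rejected whatever name their sequences would have received, apart from the slight carryover expected in any sort. The investigator's plan is therefore sound, and she needs no further plastid scoring.

She removes the stray heterotroph reads and, for each date, divides the reads of each genus by all remaining cryptophyte reads. She then plots the two proportions against time and identifies the interval in which Cryptomonas overtakes Plagioselmis. As with any amplicon data, gene copy number differs among taxa, so the result is reported as relative read abundance within the pigmented cryptophytes.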